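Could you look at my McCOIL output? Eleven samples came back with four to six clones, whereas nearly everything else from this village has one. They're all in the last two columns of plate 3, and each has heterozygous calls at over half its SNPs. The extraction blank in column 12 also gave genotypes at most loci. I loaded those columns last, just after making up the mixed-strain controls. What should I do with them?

Treat all eleven as contaminated and repeat them. A blank that genotypes at most loci, the clustering on the plate and your loading order all point to carryover from the mixed-strain controls. McCOIL reads the extra alleles as extra clones. Mark everything in columns 11 and 12 as failed, including samples that look monoclonal, since control DNA can swamp a weak sample. Don't try subtracting the control alleles, because real parasites share them.

For a quick confirmation, look at the SNPs where all the strains in your mix share an allele. The blank should show only that allele, and the suspect samples should all carry it. If the blank doesn't match, consider spillover from a strong sample or old amplified product. Check the rest of plate 3 and its other negatives too, and repeat the whole plate if the pattern extends further.

Next, find out whether the stored DNA is affected. Rerun the original extracts and that extraction blank alongside a fresh no-template control, using new water and reagent aliquots. If both negatives are clean and the extra alleles vanish, it happened at loading and you can use the repeats. If only the extraction blank is positive, re-extract the samples processed with it from the original material. If the no-template control is positive too, clean the bench and pipettes with fresh 10% bleach followed by water, and replace the working reagents before trying again. Go back to before any preamplification step, as that product may be contaminated.

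Then rerun McCOIL on the corrected dataset, because it estimates allele frequencies jointly with MOI and these samples may have nudged the others. Report any you can't repeat as missing through contamination, and keep any that remain complex from a fresh extraction with clean blanks.

For future plates, make the control mixes separately as dilute, single-use aliquots, and add them last with filter tips, after the sample wells are covered.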